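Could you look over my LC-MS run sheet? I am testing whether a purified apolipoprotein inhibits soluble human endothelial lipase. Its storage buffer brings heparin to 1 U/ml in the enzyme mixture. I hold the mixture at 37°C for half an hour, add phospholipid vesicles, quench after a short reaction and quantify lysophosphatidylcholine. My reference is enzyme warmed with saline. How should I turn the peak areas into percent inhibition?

Replace the saline reference with storage buffer that delivers the same heparin. At that dose and temperature, heparin can cut this enzyme's half-life by roughly 40%. After half an hour, an inert protein could therefore look about 40% inhibitory. The loss happens before you add substrate, so mass spectrometry is as vulnerable as any other readout.

Prepare four mixtures on ice: enzyme alone, with heparin, with heparin-free apolipoprotein, and with both. Warm them together and withdraw portions at 0, 5, 10, 20, 30 and 60 minutes. Run the vesicle reactions at room temperature, keeping product formation linear, and subtract enzyme-free blanks.

At each time, calculate percent inhibition as 100 × (1 − rate with apolipoprotein / rate without it), pairing mixtures with equal heparin. Keep the heparin-free pair, because heparin can also conceal an inhibitor, as it does ANGPTL3.

Evidence for the faster decay is limited, so check it with your substrate. Spike heparin into a warmed control just before the reaction. An immediate drop suggests assay interference, while a gap requiring incubation indicates inactivation.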